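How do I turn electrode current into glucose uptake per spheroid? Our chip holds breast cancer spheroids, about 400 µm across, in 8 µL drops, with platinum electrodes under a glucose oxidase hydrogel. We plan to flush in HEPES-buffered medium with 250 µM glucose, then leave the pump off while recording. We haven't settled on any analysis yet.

Best answer: Your measurement goes through a middleman, in a tiny volume that never gets refreshed. An intermediate that lingers makes a signal reflect the past as well as the present. Here the enzyme makes hydrogen peroxide, the platinum detects it, and leftovers can stay for hours. Dividing current by a flow calibration slope could therefore give too much glucose and too little uptake.

Not every rig suffers much, so begin with a pilot at your volume, concentration and duration. Include an enzyme-free hydrogel electrode in each drop, plus drops without tissue. Small enzyme-free currents and correct tissue-free readings, allowing for evaporation, justify simple division.

If peroxide is prominent, treat it as a second species. Get its clearance constant, kP, by stopping flow on peroxide alone. Record spheroids for hours, multiply background-subtracted current by V/V0 to correct for evaporation, and fit a·exp(−kP·t) + c·exp(−kt). The tissue constant is kS = k − kE, where kE ≈ S/(F·V0) for a thin coating, with S the calibration slope, F Faraday's constant and V0 the starting volume. Initial uptake is kS times the starting amount of glucose.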